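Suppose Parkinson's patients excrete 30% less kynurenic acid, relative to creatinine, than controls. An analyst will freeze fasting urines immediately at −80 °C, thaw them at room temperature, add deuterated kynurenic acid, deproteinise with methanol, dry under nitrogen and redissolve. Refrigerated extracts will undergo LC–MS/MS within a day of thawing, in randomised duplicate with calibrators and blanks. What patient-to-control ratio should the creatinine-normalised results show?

A 30% reduction in kynurenic acid relative to creatinine should give a patient-to-control ratio of about 0.70.

Degradation during freezing, thawing or the wait for injection could in principle disturb this, particularly before the internal standard is added. To shift the ratio, however, it would have to remove a substantially different fraction from patients' samples than from controls'. An equal 10% loss, for example, would give 0.63 divided by 0.90, which is still 0.70.

There is little reason to expect much loss at all. Kynurenic acid is one of the more stable tryptophan metabolites, and immediate storage at −80 °C, a single thaw and less than a day in the cold are mild conditions for both it and creatinine. Once added, the deuterated standard tracks any further losses, while randomised injection prevents either group from systematically waiting longer.

The straightforward expectation holds: the results should show a ratio of about 0.70, allowing for sampling and analytical scatter.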